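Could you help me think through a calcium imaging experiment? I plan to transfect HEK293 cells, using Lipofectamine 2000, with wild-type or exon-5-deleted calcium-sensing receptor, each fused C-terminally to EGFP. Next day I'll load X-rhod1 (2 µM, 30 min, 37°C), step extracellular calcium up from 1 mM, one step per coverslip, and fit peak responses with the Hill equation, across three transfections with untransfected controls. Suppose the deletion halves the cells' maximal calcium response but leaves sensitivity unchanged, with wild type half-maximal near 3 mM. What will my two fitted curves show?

You should get two sigmoidal curves with the same midpoint, near 3 mM calcium, with the deletion mutant levelling off at about half the wild-type height. If the wild-type maximum is set to 100%, the responses at 3 mM will be roughly 50% for wild type and 25% for the mutant. Untransfected cells should respond little, if at all.

The Hill equation fits height and midpoint separately, so scaling down the response lowers the fitted maximum while leaving the EC50 alone. Provided cooperativity is also unchanged, the Hill coefficients will be similar. Using one step per coverslip means that desensitisation and store depletion from earlier steps won't flatten the top of either curve.

EGFP is bulky enough to raise the question of whether it disturbs folding or G-protein coupling. Here, though, it sits at the end of a long cytoplasmic tail, where this receptor generally tolerates fusions, while exon 5 encodes part of the extracellular domain. Both constructs carry the same tag, so it would have to affect them differently to distort the comparison, and there is little reason to expect that. A wild-type EC50 near 3 mM is also what you would expect of the untagged receptor.

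Plot baseline-subtracted responses relative to the wild-type maximum from the same transfection. Scaling each curve to its own maximum would make them overlap and hide the twofold difference.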